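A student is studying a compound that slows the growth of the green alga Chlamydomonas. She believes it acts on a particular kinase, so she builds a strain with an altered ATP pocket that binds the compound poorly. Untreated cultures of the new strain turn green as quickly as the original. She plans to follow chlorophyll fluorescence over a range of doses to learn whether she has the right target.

Why can the usual rule, that no EC50 increase means off-target action, mislead her?

A half-active mutant may grow normally by depending on another kinase. If the compound inhibits that backup, resistance can vanish or invert.

What should she measure first?

She should compare both enzymes' uninhibited phosphorylation of a separate substrate, per unit of protein.

Which treatments should she add?

She needs a selective backup inhibitor, a backup-sparing target inhibitor that the altered enzyme resists, and an unrelated drug. Hypersensitivity to only the first of these suggests compensation. That interpretation is little tested, so she should check whether restoring activity removes it.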